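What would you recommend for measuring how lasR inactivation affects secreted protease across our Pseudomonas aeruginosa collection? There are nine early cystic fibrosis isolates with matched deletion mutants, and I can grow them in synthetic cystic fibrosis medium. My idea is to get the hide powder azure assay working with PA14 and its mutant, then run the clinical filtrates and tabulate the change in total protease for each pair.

Build the table on casein or elastin. Hide does detect the loss in PA14, so your setup run should look convincing. Yet it misses the loss in some clinical backgrounds while detecting it in others, and the reason isn't known. Where it fails, expect casein and elastin degradation to be down by around two-thirds or more. You could therefore list strongly deficient mutants as unaffected.

Here is how I would do it.

First, culture all the pairs, including PA14, in your synthetic medium for 24 hours, shaking at 37°C. Take the OD600 when you harvest, and use fresh medium to dilute the filtrates to the equivalent of a common density. Store them in single-use portions.

Second, make the controls. Ten minutes at 95°C gives you inactive filtrate. Serial dilutions of wild-type filtrate show whether a reduction in activity produces a reduction in your reading.

Third, deliver 30 µL of each filtrate to a 6 mm paper disk lying on skim milk agar. Leave the plates at 37°C for 16 hours, measure across each cleared zone, and take away 6 mm. If you prefer elastin, follow an established Elastin-Congo Red method. Either reveals the losses that hide overlooks, and it isn't established that you gain by doing both.

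Fourth, set each mutant against its own parent. Head the column with the substrate instead of "total protease". Milk clearing comes from AprA, LasB and protease IV among other enzymes, while elastin breakdown comes chiefly from LasB.

Finally, if hide would be convenient later, test these same pairs on it alongside milk agar, and elastin if you have it. Hide is adequate wherever it shows the loss that they show, but only for those backgrounds grown and assayed that way. A tenth isolate would need its own check.

When hide is unchanged and casein or elastin activity falls, enter that mutant as having lost protease activity.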